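Can you tell by inspection where a protein will tolerate a passenger? To turn a hinged protein into a sensor, you attach two fluorescent proteins and watch energy pass between them. The loops that move most seem the natural sites, yet the nearly stationary ends can yield more working sensors. Bulky insertions probably interfere with folding or closing.

Or take the A2A adenosine receptor, whose long internal tail invites a purification tag. A large one there greatly weakens its response to stimulants, probably by impeding a signalling partner, whereas the other end tolerates it. Both times, the attractive site costs function.

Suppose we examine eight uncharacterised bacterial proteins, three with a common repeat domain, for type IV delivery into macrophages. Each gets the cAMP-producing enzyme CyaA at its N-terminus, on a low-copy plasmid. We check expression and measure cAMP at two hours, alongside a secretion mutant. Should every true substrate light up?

Once more, one plausible position has been chosen for a large label, and any interference will look like the protein's own inactivity. CyaA is our passenger, and its attractive site is the end farthest from the usual C-terminal signal. So we may count too few substrates. The analogies can't say which we would miss, or how many.

What is known is that some substrates are delivered efficiently only with C-terminal CyaA, while that placement can hamper a protein with the same domain. Simply switching ends therefore won't do. Make sixteen constructs, both orientations for all eight, and score each separately against background and the mutant. Until its partner has been tested, even a strongly expressed negative is inconclusive.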